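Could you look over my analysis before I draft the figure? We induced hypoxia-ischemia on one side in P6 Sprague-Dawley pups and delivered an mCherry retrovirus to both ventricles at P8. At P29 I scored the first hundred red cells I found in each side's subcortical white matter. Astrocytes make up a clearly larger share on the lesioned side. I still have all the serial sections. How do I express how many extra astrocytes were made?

There may be no extra ones, and stopping at a hundred hid the totals you need. Expect fewer red cells on the lesioned side, probably because the dividing progenitors your virus targets were depleted at P8, even with stem cells expanding.

Return to matched, evenly spaced sections and count every red white matter cell. For each pup, calculate R as lesioned total over opposite total, then multiply by the fold change in astrocyte share. Only a product above one means more labeled astrocytes. The deficit's size is poorly established, so use your own counts and plot them beside the percentages.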